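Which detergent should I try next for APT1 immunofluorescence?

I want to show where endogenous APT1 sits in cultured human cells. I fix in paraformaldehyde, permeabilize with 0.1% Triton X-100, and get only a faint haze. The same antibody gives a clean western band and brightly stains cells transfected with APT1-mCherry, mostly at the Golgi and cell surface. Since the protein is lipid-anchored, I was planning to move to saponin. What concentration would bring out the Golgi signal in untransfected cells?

Best answer: Saponin is unlikely to help. Your epitope is probably masked in the fixed cell, and a milder detergent will leave it that way. Overexpressed protein can stain even when the endogenous protein is missed entirely.

Also, stop aiming for the Golgi. That pattern appears to come from the fluorescent tag, which is about as large as APT1. Expect the native protein to be mainly mitochondrial.

Swap the Triton step for denaturing antigen retrieval:

1. Fix on glass coverslips with 3% paraformaldehyde for 20 minutes at 37°C.
2. Give three PBS washes, 10 minutes in 50 mM ammonium chloride, and another three washes.
3. **Soak for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0.** Room temperature is a sensible choice.
4. **Heat the plate for 5 minutes at 95°C with the coverslips submerged.**
5. Cool, then clear the SDS with at least three room-temperature PBS washes.
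6. Leave overnight in PBS with 0.5% BSA, ideally at 4°C.
7. Give the primary and then the secondary 30 minutes at room temperature, with three washes after each.

This has not worked uniformly across labs, so test it beside your usual 5 minutes of Triton, with knockdown or knockout cells in both arms. Keep whichever treatment gives a signal that vanishes on depletion.

Make sure the cells stay attached and their organelles keep their shape. Co-stain TOM20 and GM130 with antibodies from compatible hosts, checking that both survive the treatment. For independent support, blot gradient-purified mitochondria, where APT1 should rise with TOM20 as tubulin and GM130 fall. Equal protein loading shows enrichment only, so it cannot give the mitochondrial share of the total. Finally, SDS may extract soluble APT1, so a dim cytosol does not rule out a pool there.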